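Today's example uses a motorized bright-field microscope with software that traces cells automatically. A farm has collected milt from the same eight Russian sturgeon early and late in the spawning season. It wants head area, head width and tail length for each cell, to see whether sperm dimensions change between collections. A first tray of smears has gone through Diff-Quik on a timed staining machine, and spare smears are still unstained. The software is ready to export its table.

A table exported now would probably overstate head size and understate tail length. Diff-Quik swells Russian sturgeon sperm heads even after fixation, and the software traces the swollen edge while losing the pale tail. Machine timing only makes that bias repeatable, and pairing the samples cannot recover true dimensions. Shorter dips spare the head but leave almost no tail to trace.

So take the spare smears and use Spermac. Give them 5 minutes in its fixative, 15 minutes of air-drying at 37 °C, and 1 minute each in A, B and C, with a tap-water wash after each solution. Dry them, image at 1000×, and trace about 30 cells per male at each collection, counting acrosome as head and midpiece as tail.

Look at a few slides yourself before starting the scanner. Expect heads near 8 µm by 1.3 to 1.5 µm and tails a little over 50 µm, close to electron microscopy dimensions. The evidence for this stain is limited, so take rounded heads or short tails seriously even when the software accepts them.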